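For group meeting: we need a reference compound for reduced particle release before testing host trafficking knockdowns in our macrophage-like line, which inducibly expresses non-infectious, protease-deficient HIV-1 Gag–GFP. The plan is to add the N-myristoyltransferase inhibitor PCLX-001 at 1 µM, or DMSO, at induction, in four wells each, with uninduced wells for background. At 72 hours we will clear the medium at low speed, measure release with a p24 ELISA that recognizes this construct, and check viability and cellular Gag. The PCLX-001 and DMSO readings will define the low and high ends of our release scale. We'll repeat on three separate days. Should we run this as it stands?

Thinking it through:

The mechanism is appropriate, since Gag needs its myristate to bind membranes and bud efficiently. Myristoylation occurs during translation, so adding inhibitor at induction leaves little previously modified Gag to escape. One micromolar should inhibit the enzyme substantially, and ELISA recognition of the uncleaved construct is already established.

The harder issue is what else reaches the medium in 72 hours. The drug also blocks myristoylation of host proteins, including ARF and Src family members. As their existing pools turn over during two to three days, cells can begin dying, and myeloid lines can be quite sensitive. Meanwhile, unmyristoylated Gag accumulates in the cytosol, ready to leak out. A low-speed spin leaves soluble Gag in the supernatant, where the ELISA counts it along with particles.

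For illustration, suppose control cells release a tenth of their Gag and the drug cuts that to a hundredth. Lysis of just another tenth of the treated cells would restore the signal to roughly the control level. Even a few percent would multiply the supposed floor. The viability check would catch extensive death, but could pass losses this small. Normalizing to cellular Gag would not remove the leaked protein, uninduced wells have essentially none to leak, and three repeats would reproduce the bias.

There is therefore a substantial risk that the reference will show weak inhibition, or even apparently increased release, despite blocking budding. Its size is uncertain because it depends on this line's sensitivity and release efficiency.

The plan should be modified before it defines the scale. Keep the compound, but harvest at the earliest time giving a solid DMSO signal, probably around 24 hours, and pellet the cleared medium through a sucrose cushion before the ELISA. Use the same collection procedure for the knockdowns.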